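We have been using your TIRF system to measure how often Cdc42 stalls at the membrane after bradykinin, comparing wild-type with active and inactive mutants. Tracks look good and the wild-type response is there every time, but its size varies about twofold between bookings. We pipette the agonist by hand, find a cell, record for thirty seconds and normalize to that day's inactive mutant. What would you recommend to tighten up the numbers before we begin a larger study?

I would fix the timing first. Cdc42 responds to bradykinin quickly and transiently, so finding a cell after addition puts each thirty-second movie at a different point on the curve.

- Choose the cell first, engage focus lock and record a baseline. Then record at fixed times, such as 0.5, 1, 2 and 5 minutes, using one dish per stimulation. Use this pilot to choose your window.
- Add prewarmed agonist by perfusion, or as an equal volume of 2x solution, from single-use aliquots. Use a near-saturating dose, typically 100 nM to 1 µM, and include a vehicle control for bleaching and flow effects.
- Report each cell's change from its own baseline, and use starved wild-type as the low reference. Dividing by the inactive mutant's noisy value could produce a twofold spread by itself. If it is T17N, it may also stall more after stimulation by holding on to exchange factors. This varies among systems and is uncertain for Cdc42, so compare it before and after bradykinin before keeping it as a quality control.
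- Hold starvation time, passage range, spot density, sample temperature, laser power, TIRF angle and analysis settings constant.

Before booking again, replot your existing data without normalization. If wild-type tightens up, the denominator was much of the problem. Then run the revised protocol on three days and use that variation to size the study, with every construct measured each day and day treated as the replicate.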